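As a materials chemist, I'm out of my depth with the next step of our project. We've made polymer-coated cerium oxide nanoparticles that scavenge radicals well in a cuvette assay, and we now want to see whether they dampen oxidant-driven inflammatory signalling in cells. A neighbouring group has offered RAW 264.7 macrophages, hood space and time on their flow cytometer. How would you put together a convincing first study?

I'd test whether the particles reduce LPS-induced oxidants and TNF at nontoxic doses. First check endotoxin, aggregation in complete medium, and 24-hour viability at 1 to 100 µg/mL by flow.

Pretreat overnight with three safe doses, wash, then add 10 to 100 ng/mL LPS. At six hours, measure secreted TNF by ELISA and oxidants in live cells with CellROX Deep Red. Increased side scatter suggests uptake.

Include untreated, LPS-only, particle-only and polymer-plus-LPS controls, with 10 mM neutralised N-acetylcysteine as a benchmark. Repeat on three separate days. Ceria can oxidise dyes and adsorb cytokines, so also spike particles into cell-free dye and TNF standards.

If both readouts fall, measure phospho-p38 and phospho-p65 by flow 15 to 30 minutes after LPS to test signalling directly. If TNF holds steady or rises, one possibility is that the ceria is converting superoxide to hydrogen peroxide, itself a signal. Check by adding catalase, which removes peroxide, with and without particles.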